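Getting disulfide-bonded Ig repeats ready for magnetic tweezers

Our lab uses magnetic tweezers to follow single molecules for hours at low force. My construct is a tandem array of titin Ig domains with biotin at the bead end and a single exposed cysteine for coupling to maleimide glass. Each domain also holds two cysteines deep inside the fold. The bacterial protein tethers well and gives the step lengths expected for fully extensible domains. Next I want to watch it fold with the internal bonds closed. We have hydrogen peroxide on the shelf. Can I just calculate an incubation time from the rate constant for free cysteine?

That calculation will be far too optimistic. It describes thiols in open solution, whereas yours are probably screened from the oxidant and can remain largely unreacted after several days in 0.3% peroxide. This happens in the tube, so it affects tweezers just as it does AFM. What makes overnight oxidation practical is a copper catalyst.

First, move the purified protein into buffer containing no reducing agent and no EDTA or other chelator. Bring it to 1 mM CuCl₂ and 0.3% hydrogen peroxide, and leave it until morning. Domains differ in how readily they react, so split the sample between the cold room and room temperature.

Next, chill it on ice and treat it with 20 mM TCEP for 30–60 minutes. Maleimide needs a free thiol, and this brief reduction restores the exposed one without opening well-buried disulfides. Clear away the reagents on a sizing column in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA, and couple promptly.

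To see whether it worked, calculate the oxidized step by taking off roughly 0.4 nm of contour length for every residue inside the loop. Convert that to extension at your own force with a polymer model, since AFM step sizes will not carry over to low forces. Your yield is the number of shortened unfolding steps over the total, compared with an untreated control.

Use a strong, long pulse for that count. Oxidized domains can give way first, so a gentle pull flatters the yield. If any domain has a third cysteine, ignore the delayed extra steps caused by bond rearrangement after unfolding.

These conditions come from only a handful of titin constructs, so treat them as a first attempt. Copper and peroxide can also harm side chains, so check intact mass, aggregation and bead binding before committing to hours of recording.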